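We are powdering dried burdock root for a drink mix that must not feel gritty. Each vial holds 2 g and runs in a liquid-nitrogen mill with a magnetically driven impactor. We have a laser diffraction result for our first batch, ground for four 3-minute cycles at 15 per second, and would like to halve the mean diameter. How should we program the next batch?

Fineness depends on both the number and the force of the blows. Faster field reversals add blows but may cut each stroke short, and repeating weak blows accomplishes little. The top rate can therefore leave root about twice as coarse as a middle rate, even with extra grinding.

Hold load and time fixed, and mill fresh burdock at 8, 10, 12 and 15 per second. Choose the smallest surface-weighted mean diameter, and only then adjust duration. The mechanism is unproven and the evidence narrow, so confirm your choice with separate loads.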